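When does a bigger count not mean more of the thing counted? Today I read that sequencing contacts between stretches of DNA overcounts the inactive X chromosome. Its folding may increase the internal contacts recovered, mimicking extra copies. Counting only contacts between different chromosomes largely avoids this.

Psychologists have similar trouble when they count choices of the worse option as exploration. Once rewards reverse, that option is the old favourite, so creatures of habit look adventurous. Measuring before the reversal is cleaner. In each case, an unrelated trait seems to top up the tally.

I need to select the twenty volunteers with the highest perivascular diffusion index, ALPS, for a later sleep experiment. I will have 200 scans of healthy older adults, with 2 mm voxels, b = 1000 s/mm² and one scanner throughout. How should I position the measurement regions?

I would be picking winners on a score with a second source, which concentrates people rich in that source. Left–right axons add to ALPS as habit adds to exploration, so I could recruit twenty people notable mainly for their wiring.

Both remedies measure where the nuisance is weakest. But pure blue or green voxels with normal fractional anisotropy can still hold crossings that inflate ALPS. I will therefore darken the colour map wherever λ2/λ3, the middle eigenvalue over the smallest, exceeds a piloted cutoff of about 1.8, and keep my 2 × 2 voxel regions outside those patches. Because masking may remove real signal too, I will report ordinary placements alongside.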